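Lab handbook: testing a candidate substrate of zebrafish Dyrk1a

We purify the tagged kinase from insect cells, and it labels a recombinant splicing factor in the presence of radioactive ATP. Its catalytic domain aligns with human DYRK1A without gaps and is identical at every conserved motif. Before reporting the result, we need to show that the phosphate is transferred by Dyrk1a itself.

1. Look at the alignment before choosing a negative control. In a kinase with unusual catalytic motifs or large extra inserts, changing the ATP-binding β3 lysine to alanine can leave about half the activity, so several mutants must be compared. Our enzyme matches a conventional DYRK on both counts, so the standard mutant is enough.

2. Make the lysine-to-alanine substitution and sequence the construct. This lysine positions the ATP phosphates, and losing it should bring activity close to background.

3. Purify wild type and mutant together with a mock preparation from cells lacking the construct. The mock reveals any insect kinases carried through the purification.

4. Assay equal amounts of enzyme within the linear time range, and take one unsaturated exposure. This keeps band intensity proportional to activity.

5. Express the remaining activity as 100 × (mutant − mock) / (wild type − mock), which removes the shared background. Strong labelling by wild type, with the mutant near zero, supports direct phosphorylation by Dyrk1a.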